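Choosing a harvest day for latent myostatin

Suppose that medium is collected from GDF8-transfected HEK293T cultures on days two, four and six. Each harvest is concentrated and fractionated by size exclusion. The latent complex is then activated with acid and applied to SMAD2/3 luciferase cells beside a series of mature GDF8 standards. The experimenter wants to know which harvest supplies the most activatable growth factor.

The brightest wells need not contain the most GDF8. Host proteins survive size exclusion, and the reporter also detects activins and TGFβ. Any latent contaminant unmasked by acid would pass both an untreated control and a dose-response test. Evidence on this background is limited and its source is unproven, so measure it in every harvest, especially weak ones.

The decisive measurement uses GASP1, an antagonist selective for GDF8 and GDF11. After one hour at pH 2.5 and neutralization, assay non-saturating dilutions with and without 100 nM GASP1, verifying that it silences a comparable dose of standard. Because the standard curve is nonlinear, convert each response to a concentration before calculating:

Specific activity = (unblocked equivalents − blocked equivalents) × dilution factor.

Two checks support this estimate. Empty-vector medium, harvested, fractionated and acidified identically, should roughly reproduce the resistant signal. Reporter cells transfected a day earlier with the tolloid protease TLL2 should reveal GASP1-sensitive activity without acid, although the amount may differ. Compare harvests by their total GASP1-sensitive activity, expressed in mature GDF8 equivalents.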